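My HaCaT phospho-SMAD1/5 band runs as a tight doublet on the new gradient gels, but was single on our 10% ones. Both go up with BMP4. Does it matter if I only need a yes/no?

No, it doesn't matter for a yes/no. If both bands are at the expected size, around 55 to 60 kDa, and both rise with BMP4, you can score the doublet as positive and carry on.

The gradient gel is most likely resolving two species that ran together on your 10% gels. The antibody recognises the phosphorylated tail shared by SMAD1 and SMAD5, and the two proteins are very close in size. Extra phosphorylation in the linker region can also shift some of the protein slightly. You don't need to know which band is which to say that the pathway is on.

A few habits will keep the call straightforward:

- Run untreated and BMP4-treated lanes on each gel. About 10 to 20 ng/ml for 45 to 60 minutes is usually plenty for the positive control.
- Compare each sample with its own untreated control, since serum can give some basal signal. If that gets in the way, use 0.5% serum or less overnight.
- If you later quantify, draw one box around both bands and normalise to total SMAD1 or total protein. Compare within a gel, using an unsaturated exposure.
- Keep both bands in the cropped figure and label them together as phospho-SMAD1/5.

The one time to look more closely is if you stimulate with TGF-β. Some phospho-SMAD1/5 antibodies also detect phospho-SMAD3, which has a very similar tail and runs a little lower, at about 50 kDa. In that case, run a BMP4 lane alongside and count only the bands that line up with it. This doesn't explain your current doublet, because both bands respond to BMP4.

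Should anyone want proof that the gel is responsible, rerun a leftover lysate that gave a single band on the 10% gel. Seeing it split on the gradient settles the point, but I wouldn't hold up any experiments for it.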